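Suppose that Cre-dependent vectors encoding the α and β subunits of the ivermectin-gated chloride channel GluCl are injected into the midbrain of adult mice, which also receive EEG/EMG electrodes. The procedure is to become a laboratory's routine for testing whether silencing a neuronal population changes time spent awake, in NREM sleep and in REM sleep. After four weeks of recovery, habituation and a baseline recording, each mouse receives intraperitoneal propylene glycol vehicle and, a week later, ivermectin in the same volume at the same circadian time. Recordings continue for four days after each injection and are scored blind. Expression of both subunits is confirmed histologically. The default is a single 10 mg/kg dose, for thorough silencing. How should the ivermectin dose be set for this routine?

The routine needs a dose that silences the targeted neurons and does not otherwise change sleep. Histology establishes that both subunits are present, while habituation, matched injection times and blind scoring address handling, circadian and observer effects. The fixed order is reasonable because ivermectin acts for days, and the baseline and vehicle recordings give some indication of drift. The vehicle injection also accounts for propylene glycol.

What remains is the assumption that ivermectin acts only through the introduced channel. Nothing in the design tests this, since every mouse given the drug also expresses GluCl. Ivermectin also modulates mammalian GABA-A, glycine and other receptors, including systems central to sleep and muscle tone. P-glycoprotein limits its entry into the brain, but the method depends on some getting in, and 10 mg/kg is about fifty times a standard antiparasitic dose. GluCl's greater sensitivity makes a selective range plausible without showing that this dose lies within it. A mouse could look entirely normal while its sleep amounts or timing shift for days.

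Such a shift would appear after ivermectin, be absent after vehicle and fade as the drug cleared, just as a silencing effect would. In a laboratory routine, the same artifact could then be attributed to one neuronal population after another. Simply choosing a lower dose would reduce that risk, but could leave silencing incomplete and make negative results uninterpretable. Both limits therefore need measuring.

I would not adopt 10 mg/kg as the default. The dose should come from an initial titration, for example at 1, 2.5, 5 and 10 mg/kg, with two requirements. In matched mice given a control vector without GluCl, it should leave wake, NREM and REM within a prespecified margin of vehicle across the light and dark phases of all four days. In GluCl-expressing mice, it should demonstrably suppress firing in the targeted neurons. The routine should use the lowest dose that meets both, and be adopted only if such a dose exists.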